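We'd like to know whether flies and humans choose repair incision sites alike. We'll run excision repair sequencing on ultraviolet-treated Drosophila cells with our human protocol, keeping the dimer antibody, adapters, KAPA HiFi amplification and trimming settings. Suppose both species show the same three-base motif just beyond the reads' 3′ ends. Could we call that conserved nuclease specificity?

Both samples will pass through the same catalytic step before you see them. Wherever such a step has a second activity, it adds its own products, and does so reproducibly. Lipid chemists meet this with bee venom phospholipase: some product loses its radioactive phosphate, probably to a contaminating enzyme, yet the extract still shows one clean radioactive spot.

Your second activity would be amplification of fragments that lack the 3′ adapter. KAPA HiFi can do this, probably by extending a primer bound to insert bases that match the adapter's start. The trimmer mistakes them for adapter, so the cut seems nearer the lesion and those bases become a downstream motif. The signature occurs in human libraries. I'd suspect it in flies, where a shared adapter could masquerade as shared ancestry.

Compare your motif with the adapter's first three bases. Then, separately for each species and read length, measure how often that adapter triplet immediately follows the alignment, relative to its chance frequency in that genome. An excess concentrated in short reads points to mispriming. In that case, remove matching reads of every length, along with matching background sites, and base any claim of conservation on the remaining incisions.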